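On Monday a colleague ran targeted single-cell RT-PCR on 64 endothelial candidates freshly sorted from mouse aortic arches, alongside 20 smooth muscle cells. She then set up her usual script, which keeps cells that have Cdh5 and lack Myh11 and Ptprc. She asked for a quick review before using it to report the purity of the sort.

That script could report a good sort as containing no endothelium. Fresh aortic endothelial cells can all carry trace Myh11, which preamplification makes detectable. The evidence is limited, so she should first plot Myh11 in her candidates beside her muscle cells.

If weak signal is widespread and a clear gap separates the groups, she should cut midway between their median Ct values, keeping Cdh5-positive cells with later or absent Myh11. She should then confirm that these express Gpr116 and Eltd1 with little Lgr6 or Mrgprf. Strong signals from both pairs suggest doublets.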